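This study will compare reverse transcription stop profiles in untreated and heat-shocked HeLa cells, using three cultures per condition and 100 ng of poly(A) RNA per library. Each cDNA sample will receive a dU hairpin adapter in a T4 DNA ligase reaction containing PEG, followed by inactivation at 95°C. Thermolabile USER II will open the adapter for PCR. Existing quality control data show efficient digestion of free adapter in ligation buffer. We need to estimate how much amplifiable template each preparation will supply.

All ligations will use a stem-dU adapter and be column-purified before digestion in fresh CutSmart buffer, then purified again. Direct digestion is expected to open only about one tenth of ligated product, whereas prior cleanup permits most to open at a loss of about one tenth.

Because free adapter overstates cleavage in the completed reaction, we will assess a ligated, heated cDNA mimic on a denaturing gel. Cleavage will equal 1 − (treated / untreated intact-band intensity) at equal loading. Template will be estimated as cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery, with recoveries measured separately.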